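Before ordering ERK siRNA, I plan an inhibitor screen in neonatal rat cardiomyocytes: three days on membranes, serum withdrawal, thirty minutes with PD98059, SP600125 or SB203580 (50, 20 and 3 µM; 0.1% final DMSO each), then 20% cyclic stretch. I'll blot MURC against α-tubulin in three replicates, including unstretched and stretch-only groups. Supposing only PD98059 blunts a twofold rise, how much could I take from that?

Let's follow MURC from the cell to the band. We start with stretch activating kinases, which can alter transcription, translation and turnover. The inhibitors arrive in DMSO, and our stretch-only group apparently has none, so could solvent be suppressing production? It would have to remove much of a twofold rise at just 0.1%. The SP600125 and SB203580 wells contain the same amount and keep their rise, so we can set that aside.

Next we ask which route to MURC the drug has closed. PD98059 blocks MEK activation upstream of ERK1/2, but at 50 µM it can also inhibit the MEK5–ERK5 pathway and affect unrelated targets. That is enough to prevent a definitive assignment, although ERK1/2 is a well-established stretch responder and remains the leading candidate. The two negative results likewise only tell us about JNK and p38 to the extent that those pathways were inhibited.

Once made, MURC can stay at caveolae, move elsewhere in the cell or be degraded. At harvest, some could leave with detached cells or remain in an insoluble pellet, and what reaches the blot is divided by tubulin from both myocytes and fibroblasts. Could recovery fake the result? Losing whole cells removes both proteins, and relocation makes no difference in a well-solubilised total lysate. To erase the rise, we would need roughly half the MURC left behind, or tubulin doubled, specifically with PD98059. Nothing here makes that likely.

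So we can take it that the stretch-induced rise in MURC protein is PD98059-sensitive and probably depends partly on MEK–ERK signalling, with no evidence for a JNK or p38 requirement at these doses. We cannot yet distinguish increased synthesis from slower degradation. That is a sound basis for ordering the siRNA. We would target both ERK1 and ERK2, confirm loss of total and phosphorylated ERK, and expect knockdown to blunt the rise too.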